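You might hastily conclude that a plant chitinase which cuts chitin fragments, but not related bacterial signals, simply cannot cut those signals. Yet an enzyme that fails in the customary pH 5 assay can succeed when extracted differently and tested fresh at pH 7. Acidity or instability may be responsible.

Or take pectate lyases, which soften leaves by attacking their cell walls. Some prefer acid and others alkali, so injecting them all in one neutral buffer can make a powerful enzyme seem feeble. In both cases, a limitation of the test gets recorded as a property of the protein.

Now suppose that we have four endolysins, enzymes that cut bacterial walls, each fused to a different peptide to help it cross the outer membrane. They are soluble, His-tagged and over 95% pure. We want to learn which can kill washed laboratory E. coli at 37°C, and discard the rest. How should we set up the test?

We are about to give unlike proteins a final verdict, and any single condition may exclude one that works elsewhere. Our cell suspension corresponds to the leaf injection buffer, and a poor choice could send a useful fusion to the bin.

Against Salmonella, a fusion can show no killing on plates after exposure in salt-free Tris at pH 7.4, yet kill in Tris at 8.0 or HEPES at 7.4. Nobody knows why, but it means that a pH series alone is insufficient. For E. coli this is a suspicion, so check it. Put a million CFU/mL into 20 mM Tris and 20 mM HEPES, each at both pH values, with matched storage-buffer controls. Neutralise and plate at 0, 1, 3, 6 and 12 hours, and discard only fusions that fail throughout.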